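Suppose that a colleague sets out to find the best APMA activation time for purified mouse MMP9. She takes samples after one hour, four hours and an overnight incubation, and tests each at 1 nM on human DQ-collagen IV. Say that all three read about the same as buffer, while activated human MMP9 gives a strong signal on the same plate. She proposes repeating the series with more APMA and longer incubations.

These readings would not show that activation had failed. Mouse MMP9 at this dose is expected to give no usable signal on human DQ-collagen IV even when active, and the human control cannot vouch for the mouse assay.

She should leave the APMA unchanged and repeat the series with 1 nM enzyme on 25 µg/ml DQ-gelatin, following fluorescence for 30 minutes at 485/520 nm. Overnight activation at 37°C makes a suitable reference. After subtracting the no-enzyme slope, she should choose the shortest activation time that gives the full gelatin rate.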